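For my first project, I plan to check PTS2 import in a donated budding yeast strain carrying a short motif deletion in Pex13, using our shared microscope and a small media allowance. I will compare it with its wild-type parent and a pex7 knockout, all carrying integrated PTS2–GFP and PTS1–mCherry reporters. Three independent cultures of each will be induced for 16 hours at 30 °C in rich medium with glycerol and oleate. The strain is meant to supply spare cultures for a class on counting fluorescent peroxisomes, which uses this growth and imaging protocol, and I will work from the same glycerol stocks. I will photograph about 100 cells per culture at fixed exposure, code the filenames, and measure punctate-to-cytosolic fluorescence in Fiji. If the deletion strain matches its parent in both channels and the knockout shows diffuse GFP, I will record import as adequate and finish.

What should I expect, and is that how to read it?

Expect green and red puncta that coincide in the parent, and red puncta against diffuse green in the pex7 knockout. The deletion strain could go either way, since some short Pex13 motifs are dispensable and others matter particularly for PTS2 cargo. A selective defect would lower the green ratio while sparing the red, and a general defect would lower both.

The knockout cannot use oleate properly, so it might look abnormal simply through poor nutrition. However, your rich medium with glycerol supports its growth, and red puncta will show that it still has import-competent peroxisomes. Differences in reporter abundance could also distort the comparison, but integration limits copy variation, and a ratio within each cell is fairly tolerant of modest brightness differences in unsaturated images. Coded filenames guard against biased scoring, and the three cultures are your replicates.

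A subtler risk is that 16 hours of induction lets a slow importer catch up, or that oleate induces the PTS2 coreceptor Pex18 enough to mask a weakness that would appear on glucose. That would matter if you were claiming that the motif has no role in import. Your question is whether these stocks give countable peroxisomes under the class protocol, and you are testing the same stocks under that very protocol. Any compensation that helps your cells should help the students' cells too, so extra media or time points would not change the decision.

Go ahead as planned. If the deletion strain matches its parent in both channels across the cultures and the knockout shows diffuse GFP, record import as adequate under the class conditions and finish.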